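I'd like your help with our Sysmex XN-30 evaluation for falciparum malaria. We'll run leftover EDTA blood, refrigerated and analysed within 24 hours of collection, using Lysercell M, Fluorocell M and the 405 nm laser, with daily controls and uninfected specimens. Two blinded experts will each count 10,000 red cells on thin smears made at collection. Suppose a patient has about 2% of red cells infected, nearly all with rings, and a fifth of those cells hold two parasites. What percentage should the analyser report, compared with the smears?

I'll start with what a ring experiences after the blood is drawn. The smear captures it almost immediately, while its neighbours in the tube sit in EDTA and cool to about 4 °C. Their metabolism slows sharply and development essentially stops. They are many hours from schizont rupture even at body temperature, so a short wait on the bench won't release merozoites or create new infections.

Could the infected cells lyse, or the parasites stop staining? Rings have modified their host cells relatively little, and red cells tolerate a day of refrigeration well. Some parasites may lose viability, but the dye needs only retained nucleic acid. A little RNA loss might shift fluorescence without erasing the event. To pull 2% down to 1.7%, about 15% of infected cells would have to disappear selectively or fall outside the gate. That seems unlikely within 24 cold hours, though it would be more plausible after days of warm storage.

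Next the cell meets Lysercell M, and I wonder whether two rings could be released and counted separately, giving 2.4%. The reagent permeabilises and shrinks the red cell so that Fluorocell M can enter, but the parasites stay within the cell remnant. A doubly infected cell therefore crosses the laser as one brighter event. Extra brightness could affect its stage assignment, but it still adds one to the infected-cell count. The microscopists should likewise score it once.

I expect the analyser to report about 2% infected red cells, agreeing with the smears, with no correction for double infections. Each expert will see around 200 infected cells, so sampling alone gives a 95% range of roughly 1.7 to 2.3% per reader, or 1.8 to 2.2% for their pooled count.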